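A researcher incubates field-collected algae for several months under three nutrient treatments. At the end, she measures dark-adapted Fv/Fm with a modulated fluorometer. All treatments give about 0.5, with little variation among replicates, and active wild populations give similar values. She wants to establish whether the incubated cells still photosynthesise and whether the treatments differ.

**1. What can she conclude so far?**

She can conclude only that variable fluorescence persists. Fv/Fm reflects the potential efficiency of the photosystem II that still fluoresces, and can look normal after electron transport becomes undetectable. Close replicates show only that the reading is repeatable. How common this mismatch is remains uncertain, so she must test her own material.

**2. Which measurement would establish activity?**

She should run a rapid light curve on each dark-adapted sample, raising irradiance E in 20-second steps to a level that saturates fresh algae. From the fluorescence F and pulse maximum Fm′ at each step, she calculates Y = (Fm′ − F)/Fm′ and relative electron transport, 0.5 × Y × E. She should call samples active, and compare their photophysiology, only when transport is measurable.

**3. If she finds no transport, are the cells dead?**

They could be either dead or dormant. After checking the fluorometer with a filtered blank and active algae, she should report transport as undetectable. She can then restore favourable conditions and repeat the curves for a week or longer.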